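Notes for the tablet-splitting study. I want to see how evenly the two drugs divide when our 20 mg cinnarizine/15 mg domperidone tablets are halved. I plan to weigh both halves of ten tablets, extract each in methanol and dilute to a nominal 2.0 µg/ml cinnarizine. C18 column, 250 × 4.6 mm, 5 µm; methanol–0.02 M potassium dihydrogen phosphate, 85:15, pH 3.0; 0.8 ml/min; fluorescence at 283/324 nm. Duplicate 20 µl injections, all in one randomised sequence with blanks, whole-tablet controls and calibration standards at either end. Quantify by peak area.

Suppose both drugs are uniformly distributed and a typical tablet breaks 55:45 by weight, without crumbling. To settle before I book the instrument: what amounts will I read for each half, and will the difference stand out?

The heavier half should read about 11.0 mg cinnarizine and 8.25 mg domperidone, and the lighter half about 9.0 mg and 6.75 mg. These are 110% and 90% of the intended half dose, and the difference will stand out clearly.

With uniform distribution and no crumbling, drug content follows weight. If every half gets the same dilution, based on a nominal 10 mg cinnarizine, the heavier half gives 2.2 µg/ml cinnarizine and 1.65 µg/ml domperidone, while the lighter gives 1.8 and 1.35 µg/ml. The standards should span those values. The heavier half's peak areas will be about 22% larger for both drugs. Extraction, dilution and injection together typically contribute roughly 1–2% scatter, so the gap is around ten times the noise and should be visible within a single pair.

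Could a slightly misprepared mobile phase distort the amounts? An error of 0.1 pH unit, one percentage point of methanol or 0.01 M buffer could move the retention times somewhat and slightly alter the fluorescence response. However, standards and samples run in the same mobile phase in one sequence, so any change in response is shared and cancels on calibration. Peak area is also fairly insensitive to modest retention shifts while the peaks remain resolved. Randomisation keeps drift from lining up with heavy or light halves, and the standards at either end would reveal it. This cannot plausibly create or hide a 22% difference.

For each half, average the duplicate injections, convert to milligrams and plot content against weight. Both drugs should fall on straight lines consistent with passing through the origin, with the same content per milligram of tablet in heavy and light halves. Each pair should sum to about 20 mg and 15 mg, matching the whole-tablet controls. The instrument can be booked for the run as planned.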